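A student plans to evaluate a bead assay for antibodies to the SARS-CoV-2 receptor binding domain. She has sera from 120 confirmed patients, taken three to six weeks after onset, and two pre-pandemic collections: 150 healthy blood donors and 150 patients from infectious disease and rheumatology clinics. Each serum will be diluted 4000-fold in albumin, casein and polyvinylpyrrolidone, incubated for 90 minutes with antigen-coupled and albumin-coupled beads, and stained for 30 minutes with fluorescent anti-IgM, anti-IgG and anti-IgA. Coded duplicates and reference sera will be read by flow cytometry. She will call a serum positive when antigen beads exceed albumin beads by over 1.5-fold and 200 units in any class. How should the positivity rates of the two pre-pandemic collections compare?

Let's start with what a cutoff like this relies on. Such rules are usually worked out on healthy sera, with ordinary immunoglobulin levels and little stickiness, and they assume that background is similar on both beads. Clinic sera can contain raised immunoglobulins, polyreactive antibodies and rheumatoid factor, so we should ask whether those break the assumption.

We dilute 4000-fold, which takes total IgG to roughly 3 micrograms per millilitre and strongly disfavours weak binding. Casein and polyvinylpyrrolidone suppress sticking, and soluble albumin competes for anti-albumin antibodies. General stickiness should raise both beads together. To turn positive, a serum must prefer the antigen bead by both 1.5-fold and 200 units, so a doubling of general background would rarely suffice. Rheumatoid factor needs bound IgG to attach to, and there should be little here, provided the antigen has no Fc tag.

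Now we consider true cross-reaction, which the albumin bead would not cancel. Seasonal coronavirus antibodies mainly cross-react with the conserved S2 region and nucleocapsid, while the receptor binding domain is much more divergent. Healthy donors have also met those viruses. Antibodies from other infections or autoimmunity would need to bind this particular domain strongly enough to survive dilution and washing. We might see that occasionally, especially as IgM, but we have no reason to expect it in the roughly eight or more extra sera needed for a convincing difference. Accepting any of three classes adds chances of a false positive in both groups.

We should therefore expect both collections to have low, similar positivity, roughly zero to three sera out of 150 each. One or two extra clinic positives would not establish a difference. She can proceed as planned and report each collection by antibody class, noting that even zero out of 150 leaves an upper 95% limit of about 2%.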